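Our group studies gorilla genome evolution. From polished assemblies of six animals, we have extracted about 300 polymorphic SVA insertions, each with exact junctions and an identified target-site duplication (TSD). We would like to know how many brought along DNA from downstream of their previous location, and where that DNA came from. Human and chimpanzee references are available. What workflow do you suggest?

These insertions arise when an SVA transcript includes downstream flank and is copied into a new site. The first flanking bases are the parent's TSD, and sometimes only those travel, giving segments as short as about 9 bp. Repeated copying also scatters one flank across several loci. A conventional 30 bp minimum and unique-hit filter therefore discard real events.

1. Align each insertion to its subfamily consensus. Collect extra sequence before its downstream TSD, disregarding poly(A) and isolated substitutions. Leave repeats unmasked.

2. Compare insertions bearing short segments with related gorilla SVAs and their flanks. Require the segment to match from the parent's TSD onward, directly after its tail. Record failures as unresolved.

3. Map longer segments. Eliminate hits that have an adjoining downstream poly(A) tail or share a TSD pair with an SVA. Check the remaining locus in the other apes. A clear origin counts even without a surviving source.

The false-positive rate for short calls is unmeasured, so test unrelated gorilla SVA flanks and give totals both including and excluding those calls.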